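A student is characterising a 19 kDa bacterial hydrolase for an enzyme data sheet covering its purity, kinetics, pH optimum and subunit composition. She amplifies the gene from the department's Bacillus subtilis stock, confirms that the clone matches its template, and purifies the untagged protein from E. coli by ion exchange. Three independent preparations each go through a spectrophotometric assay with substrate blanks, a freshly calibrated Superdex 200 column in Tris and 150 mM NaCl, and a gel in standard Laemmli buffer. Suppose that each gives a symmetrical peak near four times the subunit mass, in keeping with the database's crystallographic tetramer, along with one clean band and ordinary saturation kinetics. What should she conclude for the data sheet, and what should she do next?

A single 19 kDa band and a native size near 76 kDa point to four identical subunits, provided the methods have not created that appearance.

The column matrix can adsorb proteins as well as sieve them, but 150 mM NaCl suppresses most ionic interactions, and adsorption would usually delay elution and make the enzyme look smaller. That leaves the question of whether anything here has actually weighed her protein's assembly. The gel takes it apart, and the column reports hydrodynamic size, so an elongated smaller form or a dissociating larger one could pass for four subunits. A mixture in rapid exchange could even give a single reproducible peak. The crystal cannot settle this, because it formed under other conditions and perhaps from another sequence. Matching her clone to its template does not show that the departmental strain matches the database.

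The sheet should therefore give the purity and kinetics as measured, and describe the enzyme as having 19 kDa subunits and an apparent mass near 76 kDa, provisionally tetrameric. Next she should run sedimentation equilibrium in the same buffer at several concentrations, which gives mass regardless of shape and can reveal reversible association. She should also align her sequence with the crystallised one, noting any extra cysteine that might link subunits unseen on a reducing gel. The final stoichiometry should follow the measured mass.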